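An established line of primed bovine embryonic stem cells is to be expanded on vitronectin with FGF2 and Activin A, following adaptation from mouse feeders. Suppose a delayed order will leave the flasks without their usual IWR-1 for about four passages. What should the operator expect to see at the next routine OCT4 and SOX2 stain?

Both stains may be normal. Although withdrawal causes marker loss on feeders, cells in this system can grow and remain positive for four to five passages, so don't discard them automatically. Outcomes vary across labs, so check your line. Reserve enough inhibitor for small wells with and without 2.5 µM IWR-1, each with and without 3 µM CHIR99021, over that period. Expect this WNT activator to abolish the markers unless IWR-1 is present. If omission alone lowers growth or either marker, restart from frozen stock with IWR-1. Otherwise, continue through the gap.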